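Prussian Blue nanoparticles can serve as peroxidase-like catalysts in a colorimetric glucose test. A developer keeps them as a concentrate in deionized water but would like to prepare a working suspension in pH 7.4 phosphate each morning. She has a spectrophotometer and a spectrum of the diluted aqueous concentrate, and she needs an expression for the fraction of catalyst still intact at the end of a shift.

Write blank-corrected absorbance at a fixed wavelength as A = εlc, with absorptivity ε, path length l and intact concentration c. Entering pH 7.4 reversibly blue-shifts and weakens the band within seconds, making ε(buffer) roughly 0.8 × ε(water) while c is unchanged.

Dividing by an equally diluted water sample therefore yields about 0.8 × c(t)/c(0), suggesting loss before any occurs. For ε to cancel, both readings must share a medium. Because decomposition takes hours, a buffer reading within a minute of mixing represents c(0). Take that reading and use:

Fraction intact = A(buffer, t) / A(buffer, 0).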